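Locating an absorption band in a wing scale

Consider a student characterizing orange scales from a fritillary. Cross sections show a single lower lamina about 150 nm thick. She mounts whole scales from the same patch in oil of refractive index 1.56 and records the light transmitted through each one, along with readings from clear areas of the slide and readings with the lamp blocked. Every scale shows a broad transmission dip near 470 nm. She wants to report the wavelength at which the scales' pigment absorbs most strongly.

A scale's spectrum arises from two processes. Pigment absorbs some wavelengths, while boundaries between materials of different refractive index reflect and scatter light. In air, reflections from the two faces of the lower lamina interfere to produce peaks and troughs that depend on thickness.

Predicting those interference features calls for caution. Measured positions commonly sit 40–80 nm to the red of those calculated from sectioned thickness and an index of 1.56, the equivalent of 20–25 nm of additional chitin. Section tilt and metal coating cannot explain the difference. Because laboratories do not all agree on it, workers converting between thickness and reflectance should check it against paired sections and spectra on their own instrument.

In this example, the oil has the same index as the chitin. The lamina's faces reflect almost nothing, so interference is suppressed, and the sectioned thickness never enters the calculation. Ordinary absorbance analysis is appropriate.

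1. Subtract the dark reading from both the scale reading and the clear-area reading at each wavelength.

2. Divide the corrected scale signal by the corrected clear-area signal to obtain the transmittance, T. The reference should pass through the same slide, oil and coverslip.

3. Calculate absorbance as A = −log₁₀T.

4. Inspect each scale for trapped air, which would restore reflecting boundaries, and remount any that are incompletely wetted.

5. Locate the absorbance maximum for each scale, and report the mean and spread across scales.

The student should therefore report a band near 470 nm, with no wavelength adjustment. Shifting it by 40–80 nm would misplace a directly measured property of the pigment. The result describes absorption within the scale, and does not alone identify the compound or predict the color of the intact wing.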